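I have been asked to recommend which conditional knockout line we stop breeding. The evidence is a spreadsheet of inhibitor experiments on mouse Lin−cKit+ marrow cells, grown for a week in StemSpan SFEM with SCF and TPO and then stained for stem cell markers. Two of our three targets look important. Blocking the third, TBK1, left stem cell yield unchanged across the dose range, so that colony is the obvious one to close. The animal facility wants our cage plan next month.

These counts come from cells that spent a week conditioning their own surroundings. In albumin-containing SFEM, many differentiate and secrete inflammatory cytokines. TBK1 helps drive interferon production, so those cytokines might supply the basal signal that the inhibitor removed. More drug would leave that bypass open. Before giving up the colony, I need a repeat in polyvinyl alcohol (PVA) medium, where inflammation stays low.

1. I will divide each mouse's cells between vehicle and inhibitor in both SFEM and PVA medium. The latter is F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Cells go onto fibronectin at 100,000/ml in 5% oxygen, with two-thirds of the medium renewed, drug included, every two to three days.
2. I will find the lowest effective dose in PVA and confirm with a second compound. An APEX1 nuclease inhibitor serves as a control that should impair both cultures.
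3. I will measure lineage-positive cells and supernatant CCL5, IL-1β and IFN-β to verify that the environments differ.
4. On days 3 and 7, I will count absolute Lin−Sca-1+cKit+CD150+CD48− cells, since percentages can climb as numbers drop.
5. For each mouse and medium, R is inhibitor count divided by vehicle count. I will test log(R in PVA) − log(R in SFEM) against zero. Negative means stronger inhibition in PVA.
6. I will add 160 ng/ml IFN-γ to treated and untreated PVA wells, normalize each to its IFN-γ-free counterpart, and look for benefit confined to treated cells. Interferon induces Sca-1, so I also need EPCR+CD34− gating.
7. I will check interferon-response genes in both media. Suppression only in PVA could also mean that albumin binds the drug, which measuring free drug would resolve.

Compensation remains an unproven explanation, and culture may not predict dormant marrow cells. Still, a defect in PVA would justify keeping the line for transplantation. The cages stay until I know.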